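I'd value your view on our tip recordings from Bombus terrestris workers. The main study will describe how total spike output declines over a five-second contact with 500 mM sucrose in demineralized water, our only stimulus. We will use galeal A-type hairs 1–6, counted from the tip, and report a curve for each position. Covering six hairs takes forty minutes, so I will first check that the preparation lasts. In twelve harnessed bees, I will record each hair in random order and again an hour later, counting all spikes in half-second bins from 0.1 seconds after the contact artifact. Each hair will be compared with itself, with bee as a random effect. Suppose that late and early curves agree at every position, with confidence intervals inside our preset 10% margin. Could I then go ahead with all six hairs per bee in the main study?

Your check asks more of the preparation than the main study will. Each hair is retested after an hour, so the bees must last about a hundred minutes and take twelve contacts, whereas you will need only forty minutes and six. Because the intervals fall inside a preset margin, the agreement is positive evidence of stability and cannot be put down to noisy data. Comparing each hair with itself, while allowing for bee, also prevents a robust position from hiding a failing one.

Could order still distort the curves? Adaptation is largely local to the stimulated hair, and lasting adaptation or damage should have appeared in the second recording. A change that finished very early in the session might be diluted in your comparison, but random order spreads it across positions. Evaporation can concentrate sucrose at the pipette tip, yet that too has no reason to favour one position when the contacts are handled alike.

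The measurement itself suits your question. Several neurons may contribute spikes, and sugar responses in these hairs can come in bursts, but you are describing total output, so you do not need to assign spikes to cells. Half-second bins will smooth over brief bursts while preserving the decline across five seconds. Starting at 0.1 seconds omits the very earliest response, which simply defines where your curves begin. Sucrose in demineralized water conducts poorly, but if that prevented usable recordings you would hardly obtain tightly repeatable curves from all six hairs. Nor do the positions need to behave alike, since you will report them separately.

None of these leaves a credible route by which recording six hairs would mislead you, and using fewer would cost more bees while weakening comparisons within each animal. Given the result you describe, I would be confident that the preparation lasts well enough for this stimulus and this measure. Yes, go ahead with all six hairs per bee, in random order as in your check.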